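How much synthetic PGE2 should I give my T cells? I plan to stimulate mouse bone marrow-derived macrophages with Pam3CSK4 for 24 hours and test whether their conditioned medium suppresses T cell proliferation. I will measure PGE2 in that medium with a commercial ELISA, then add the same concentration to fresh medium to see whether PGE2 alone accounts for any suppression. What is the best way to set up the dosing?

Validate the concentration first, because your whole comparison rests on it. In this macrophage system, an ELISA sold as PGE2-specific can read notably higher than liquid chromatography with tandem mass spectrometry (LC-MS/MS). If your value is inflated, you will overdose the T cells and could credit PGE2 with suppression it cannot produce at its real level. The gap is established for one kit, and labs get differing results, so test yours.

1. Split three or four stimulated supernatants between ELISA and isotope-dilution LC-MS/MS, snap-freezing the aliquots immediately.
2. Include supernatant from stimulated cells treated with the cyclooxygenase inhibitor indomethacin, with and without a verified PGE2 spike near your sample level. Both methods get this pair, since their accuracy here has not been compared against known concentrations.
3. Add 2.1–2.9 ng of deuterated PGE2-d4 per 1 mL to the LC-MS/MS aliquots before extraction.
4. Confirm that the chromatography separates PGE2 from PGD2, which has the same mass.
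5. Quantify the PGE2/PGE2-d4 ratio against a standard curve run alongside.
6. Subtract the unspiked reading from the spiked reading for each method. If either misreads the amount added, recalibrate it with verified PGE2 in matching medium and repeat.

The gap might come from the antibody detecting other cyclooxygenase products, or from a calibration difference. Seeing the signal disappear with indomethacin won't establish specificity, because PGE2 and its relatives fall together.

Once both methods read the spike correctly, look at the split samples. If they agree, dose from the ELISA and keep using it for that kit, cell type and treatment. If the ELISA is consistently higher, dose your T cells from the LC-MS/MS concentration.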